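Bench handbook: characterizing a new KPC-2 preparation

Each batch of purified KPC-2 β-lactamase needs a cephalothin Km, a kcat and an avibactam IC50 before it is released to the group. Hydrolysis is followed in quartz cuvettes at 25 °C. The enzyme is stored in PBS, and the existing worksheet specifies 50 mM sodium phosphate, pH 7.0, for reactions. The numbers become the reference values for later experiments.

Run these assays in dilute HEPES with NaCl. Phosphate competitively inhibits KPC-2 (Ki about 7 mM), so Km,app = Km × (1 + [phosphate]/Ki). The worksheet's buffer can inflate Km up to about eightfold and IC50 severalfold, even though the curves fit well.

1. For 500 mL, dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at 25 °C. Keep to this 10 mM strength, because concentrated HEPES also raises Km.
2. Dilute the PBS stock until reactions contain less than 0.5 mM phosphate, which keeps the predicted bias under 10%.
3. Validate the buffer with replicate saturation curves at 10, 25, 50 and 100 mM. Hold pH constant and equalize ionic strength with NaCl, since salt itself alters rates.
4. Compare the fits. A climbing Km with unchanged kcat signals competition, in which case work well below the buffer's Ki.
5. Record buffer identity, concentration and salt with every constant, because batches are comparable only when these match.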